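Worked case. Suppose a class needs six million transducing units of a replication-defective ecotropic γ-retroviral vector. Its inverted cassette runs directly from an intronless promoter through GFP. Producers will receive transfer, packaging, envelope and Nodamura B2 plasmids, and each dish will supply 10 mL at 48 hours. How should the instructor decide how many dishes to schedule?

Scaling up commits us to a recipe containing a corrective additive, so first establish that something remains to be corrected. Otherwise only its side effects get scaled up. When an intron with an antisense polyadenylation signal already prevents double-stranded RNA, B2 can lower yield, possibly through poorer packaging, and is best omitted.

This cassette has no such intron. Its transcript extends through GFP and can pair with the genome, which is precisely the condition in which B2 partly restores titer.

Keep B2, titer a pilot at under 20% positive cells, and divide the requirement by the yield per dish. At 200,000 units per mL, for example, each dish would supply two million, so schedule three.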